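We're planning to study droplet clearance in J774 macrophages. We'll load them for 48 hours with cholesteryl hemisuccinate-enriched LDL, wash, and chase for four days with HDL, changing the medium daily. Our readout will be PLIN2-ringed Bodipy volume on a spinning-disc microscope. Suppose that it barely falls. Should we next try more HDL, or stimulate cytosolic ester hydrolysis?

Both options assume that everything selected by one antibody is the same kind of thing. When that fails, the properties of the extras get pinned on the target. Astrocyte preparations can seem to express myelin genes because the purification antibody also captures myelin-lineage cells, probably via a common antigen.

In your case, lipid confined to endolysosomes could lend its persistence to "droplets", sending you after a cytosolic defect that isn't there.

In RAW264.7 cells, this loading can give striking PLIN2 rings around lipid that appears endolysosomal by other tests. The mechanism is unknown and other labs' findings are mixed, so treat it as a suspicion in J774. Your next step should be to test the ringed structures for a lysosomal membrane. Co-stain LAMP-2 before and after the chase, with acetylated LDL controls to set the ring threshold. In single slices, LAMP-2 peaks bracketing the Bodipy core indicate an endolysosome, whatever PLIN2 shows. Track those separately, and adjust the chase only if PLIN2-positive structures without LAMP-2 rings also persist.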